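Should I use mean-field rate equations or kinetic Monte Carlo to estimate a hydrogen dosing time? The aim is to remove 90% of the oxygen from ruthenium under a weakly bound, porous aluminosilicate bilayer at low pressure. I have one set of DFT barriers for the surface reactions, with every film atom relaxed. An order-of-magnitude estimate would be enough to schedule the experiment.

Start with mean-field equations, which are cheap to rerun, and spend the savings on your inputs. Either solver would inherit your missing transport steps and your assumption that the film moves freely.

With pure bilayer silica on Ru(0001), preventing lateral motion lifts the water formation barrier by around 0.7 eV. Yet at low pressure that step doesn't affect front speed while it outpaces OH formation, whereas hydrogen entry, which shifts only modestly, does. Your aluminosilicate could behave differently, so test it.

Add hydrogen entry and water escape through each layer. Calculate these, the likely bottlenecks and the bulkiest transition state both relaxed and with all film x and y coordinates locked at the unreacted optimum, keeping z free. Treat the highest point on entry as the adsorption and desorption transition state, and combine the escape barriers into one effective constant.

Integrate each model to 90% removal, watching for water buildup. If the times agree within your tolerance, use one and note the barrier spread. If not, calculate everything both ways, report both times and provisionally book the longer.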